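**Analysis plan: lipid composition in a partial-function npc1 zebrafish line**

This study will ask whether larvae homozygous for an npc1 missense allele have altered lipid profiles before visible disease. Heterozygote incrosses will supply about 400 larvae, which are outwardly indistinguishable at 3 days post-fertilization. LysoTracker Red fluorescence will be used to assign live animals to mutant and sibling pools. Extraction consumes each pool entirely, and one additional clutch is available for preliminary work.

Larvae will be classified only after a dye-free wait, provisionally two hours. Even null mutants barely outshine siblings when freshly stained, and they stand out only as sibling fluorescence fades. Immediate scoring would mix the pools and shrink any lipid difference.

Larvae and wild-type controls will be rinsed twice, stained for one hour in 1 µM LysoTracker Red DND-99, rinsed three times and held in egg water at 28.5°C, with both incubations in darkness. Under 0.16 mg/ml tricaine, a positive is a larva whose olfactory placodes remain bright once controls have faded. Bright controls, or positives far above one quarter, will prompt a water change and further waiting.

This approach has limited support in nulls and is unvalidated for partial-function alleles. The spare clutch will therefore be scored individually at one, two and three hours, then fully genotyped. We will choose the interval by purity (homozygotes selected divided by all selected) and recovery (homozygotes selected divided by all homozygotes). If none gives clean pools, individual genotyping will replace the stain.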